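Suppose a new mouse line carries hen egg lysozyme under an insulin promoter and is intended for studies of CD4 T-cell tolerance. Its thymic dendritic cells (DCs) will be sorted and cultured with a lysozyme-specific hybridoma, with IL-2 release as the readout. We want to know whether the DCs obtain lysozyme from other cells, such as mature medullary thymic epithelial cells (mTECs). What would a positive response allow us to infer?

An IL-2 signal arises when the hybridoma recognizes peptide bound to MHC on a DC. That peptide has two possible histories. The DC either translated the protein or obtained the antigen elsewhere:

Displayed antigen = self-made antigen + acquired antigen.

The hybridoma responds to the total. A response therefore demonstrates acquisition only when the first term can be excluded independently.

The promoter's name cannot do that. Among insulin-promoter ovalbumin lines, RIP-OVAhi gives an ordinary RT-qPCR signal only in mature mTECs, whereas RIP-mOVA gives one in multiple medullary antigen-presenting subsets. DCs from both present antigen. How a new lysozyme transgene will behave is unknown, so it must be measured.

1. Making protein requires RNA. Sort mature mTECs and every DC subset to be interpreted, then run ordinary RT-qPCR for the transgene.

2. A PCR signal can also come from genomic DNA, nonspecific amplification or stray epithelium. Include, respectively, a no-reverse-transcriptase control, nontransgenic cells and an epithelial marker.

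3. If the controls are clean and only mature mTECs are positive, drop the self-made term. No strand testing is needed.

4. If DCs are positive beyond carryover, the term stays, but its value is uncertain. Only sense RNA encodes the protein, and ordinary RT-qPCR also detects antisense RNA, one possible explanation of the RIP-mOVA pattern. Try reverse transcribing each strand separately with a strand-specific primer before qPCR. Since RNA can be copied without added primer, include a no-primer reaction.

5. The argument concerns particular cells, so locate sense RNA by in situ hybridization alongside DC and epithelial markers. Even together, these last two tests carry no guarantee of a clear answer.

The decision follows from the sum. If presenting DCs lack detectable transcript, or sense expression is excluded, conclude that they acquired lysozyme, from a source still to be identified. Otherwise, withhold the claim and choose a line that passes the survey.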